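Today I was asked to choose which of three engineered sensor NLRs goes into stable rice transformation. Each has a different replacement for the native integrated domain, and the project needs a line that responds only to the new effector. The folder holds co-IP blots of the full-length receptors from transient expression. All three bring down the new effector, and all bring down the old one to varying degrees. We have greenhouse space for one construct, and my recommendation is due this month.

I could pick the faintest old-effector band, but that might commit months of work on an irrelevant difference. These receptors share everything outside the swapped domain. If the old effector attaches to that shared portion, it can precipitate with all three while activating none. My ranking has to rest on what turns each receptor on.

Before any more blots, I will fuse the regions on either side of the domain to make a receptor without it. That goes beside the wild type and all three candidates, against both effectors, with inputs balanced in a pilot.

In parallel, I will coexpress each candidate with the helper and each effector and score cell death, leaving out effector or helper in control patches. An autoactive candidate gets retested with another helper allele. Gel filtration with the purified domains will check direct binding.

A candidate qualifies if it binds and responds to the new effector and stays quiet with the old. An old-effector band won't count against it if the deletion gives one too and the purified domain shows no binding. Few receptors have been examined this way, so I cannot assume ours behaves like that.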